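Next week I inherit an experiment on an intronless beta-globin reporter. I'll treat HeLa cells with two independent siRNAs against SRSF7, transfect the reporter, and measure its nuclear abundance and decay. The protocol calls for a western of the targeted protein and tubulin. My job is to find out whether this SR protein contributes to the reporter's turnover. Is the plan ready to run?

An SR protein knockdown with a nuclear decay readout makes me think of NEXT. When SRSF3 is knocked down in HeLa cells, that exosome adaptor's subunits, RBM7, ZCCHC8 and MTR4, fall with it. A stabilized RNA might then just reflect missing decay machinery.

My target, though, is SRSF7, and its knockdown spares those proteins in this very cell line. I have no reason to extend the western or add controls for their loss.

So I'll transfect each siRNA at 20 nM, with a control siRNA alongside, and introduce the reporter two days later. The following day I'll collect lysate and run the decay time course. Equal protein goes on the gel, to be probed for SRSF7 and tubulin. Nuclear reporter abundance gets normalized to GAPDH and the control, and each decay curve to its own starting point.

If both siRNAs deplete SRSF7 and slow the reporter's decay, I'll conclude that SRSF7 contributes to its turnover. I'll seed the cells and run the protocol as written.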